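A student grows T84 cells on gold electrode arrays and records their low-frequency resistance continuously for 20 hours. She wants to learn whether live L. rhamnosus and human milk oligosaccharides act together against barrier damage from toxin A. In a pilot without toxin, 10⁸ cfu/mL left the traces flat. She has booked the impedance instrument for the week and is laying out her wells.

**1. Why is the usual choice, the highest dose the cells tolerate, unreliable?**

Tolerance without toxin can conceal an excess that shows only under challenge. Above 10⁷ cfu/mL, cooperation with oligosaccharides may be lost altogether. Recording continuously does not change this, because the bacteria still have all night to multiply.

**2. What should her layout and analysis be?**

She should make 10⁵ cfu/mL her first candidate and bracket it tenfold from 10³ to 10⁸. Each density of washed bacteria goes in with and without oligosaccharides, two hours before toxin. She also needs toxin wells with no treatment, oligosaccharides only, and 20% MRS as a reference. Taking R as final/baseline resistance, protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin). The best density gives the greatest surplus of combined protection over the summed individual effects. Support for 10⁵ is limited, so a second run must confirm it.

**3. Should she exclude wells that finish near pH 5?**

No, protective cultures can become that acidic. She should measure viability and include medium matched for pH with lactic acid.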